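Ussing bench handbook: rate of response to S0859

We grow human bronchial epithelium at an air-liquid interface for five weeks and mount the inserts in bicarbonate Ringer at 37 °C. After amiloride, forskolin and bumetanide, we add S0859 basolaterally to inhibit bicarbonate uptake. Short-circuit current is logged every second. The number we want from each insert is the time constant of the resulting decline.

Fitting from the moment of addition tends to understate early inhibition and distort τ. S0859 first evokes a small, transient rise that survives CFTR block and is inhibited by CaCCinh-A01, suggesting calcium-activated chloride channels.

1. Give matched inserts amiloride, CFTRinh-172, forskolin and bumetanide, then S0859 or vehicle. Time the rise, because evidence for it comes from very few donors. If S0859 matches vehicle, fit normally.
2. Find the lowest apical CaCCinh-A01 exposure that removes the rise. It can inhibit CFTR, so confirm that it spares the forskolin current. Omit it if either check fails.
3. In test inserts, add S0859 on a stable plateau, and finish with CFTRinh-172 to define zero.
4. Fit I(t) = I∞ + A·exp(−t/τ), with plateau I∞ and amplitude A. Start after mixing if the rise is suppressed, and otherwise after it ends.
5. Alternatively, subtract the baseline-corrected blocked trace, but only if it returns to baseline. In some preparations S0859 lowers current without CFTR, and subtraction would erase real inhibition.
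6. Confirm that τ holds with a later start. If the rise covers most of the decline, report only plateau inhibition.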